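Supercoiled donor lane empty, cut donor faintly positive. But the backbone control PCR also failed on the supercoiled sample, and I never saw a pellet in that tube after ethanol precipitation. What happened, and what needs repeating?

Most likely you lost the supercoiled sample's DNA during precipitation. The backbone should amplify whether or not the reaction worked, so that empty lane tells you nothing about supercoiled donor. Small pellets are often invisible, but together with the failed control, loss is the best bet. The other candidate is PCR inhibition by leftover ethanol, salt or SDS.

To tell them apart, run the backbone PCR on the sample neat, diluted 1:10, and spiked with a little donor plasmid, alongside plasmid alone. Rescue by dilution or a failed spike means inhibition, and a cleanup may save the sample. If only the spiked sample and plasmid amplify, the DNA is gone.

Repeat the supercoiled and cut reactions side by side, each with a no-enzyme control, because the faint positive needs confirming too. Add 10 to 20 µg glycogen, 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol, chill for 30 minutes and spin at full speed for 20 to 30 minutes with the hinge outward. Wash with 70% ethanol, pipette off the liquid and dry briefly. Keep the supernatants until the PCR works, or use spin columns if recovery stays erratic.

Compare the lanes only once both give similar backbone signals on diluted template, and sequence the faint band to check that it is the expected product. If the supercoiled lane is still empty then, the difference may be real, since a copy-out transposase can join its ends more readily on linear donor.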